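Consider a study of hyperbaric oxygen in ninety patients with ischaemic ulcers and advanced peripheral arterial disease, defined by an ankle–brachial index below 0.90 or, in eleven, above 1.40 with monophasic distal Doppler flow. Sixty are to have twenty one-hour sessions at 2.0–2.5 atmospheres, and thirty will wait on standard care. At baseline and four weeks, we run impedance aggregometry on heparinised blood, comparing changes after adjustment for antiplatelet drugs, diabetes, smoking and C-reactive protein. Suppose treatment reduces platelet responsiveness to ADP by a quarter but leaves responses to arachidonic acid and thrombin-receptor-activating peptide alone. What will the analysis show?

Impedance aggregometry measures the rise in electrical resistance as platelets build up on electrodes in whole blood. Each agonist is run separately: ADP probes its purinergic receptors, arachidonic acid the cyclooxygenase and thromboxane pathway, and the peptide the thrombin receptor PAR-1. Because we compare changes from baseline, stable differences between patients largely cancel.

We might wonder about the eleven with indices above 1.40, since calcified arteries make ankle pressures unreliable. To distort the result, they would have to be misdiagnosed and also have platelets that respond very differently to treatment. But monophasic Doppler flow with an ischaemic ulcer supports the diagnosis independently of cuff pressure, and the index plays no part in measuring aggregation. We can keep them in.

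We should therefore see ADP-induced aggregation fall by about a quarter in treated patients relative to those waiting, with differences near zero for the other two agonists. If individual changes scatter by roughly 25% of baseline, sixty against thirty gives a standard error near six percentage points, so the reduction should be clearly detectable.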